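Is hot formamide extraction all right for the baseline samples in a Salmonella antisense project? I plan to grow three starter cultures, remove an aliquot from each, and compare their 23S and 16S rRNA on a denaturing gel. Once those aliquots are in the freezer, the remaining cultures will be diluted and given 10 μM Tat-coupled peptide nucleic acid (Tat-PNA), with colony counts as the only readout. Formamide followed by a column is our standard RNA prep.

Yes, use your standard hot formamide prep. It is suitable for untreated Salmonella, and that is what all three RNA samples will be.

The extraction gives trouble when the harvested cells have been exposed to the intact conjugate. In dilute Salmonella cultures treated with 10 μM Tat-PNA, it produces a pronounced shift of the 23S and 16S bands, even after a column and even with a scrambled PNA. For such cells, the default is lysozyme followed by RLT buffer and column cleanup, which gives normal bands.

Your aliquots go into the freezer before any conjugate is added. Tat-PNA therefore has no opportunity to act on those cells or to accompany their RNA through the extraction. The cells that do receive it are only plated, so no RNA in this project comes from a treated culture.

Extract the three baseline aliquots with hot formamide, clean them up on your usual columns, and read their rRNA bands as you would for any ordinary culture.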